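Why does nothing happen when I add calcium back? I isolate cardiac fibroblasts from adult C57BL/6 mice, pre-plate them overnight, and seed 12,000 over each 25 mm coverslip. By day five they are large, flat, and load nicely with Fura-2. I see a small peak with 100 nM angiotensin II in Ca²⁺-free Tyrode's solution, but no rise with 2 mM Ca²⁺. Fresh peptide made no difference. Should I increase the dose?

Change your seeding first. You are plating about 25 cells/mm², and these fibroblasts become myofibroblast-like after about five days of sparse growth on glass. Release shrinks and entry can become unmeasurable. More agonist will not undo that change.

Aim above roughly 300 cells/mm², even for single-cell measurements. Resuspend your pre-plated cells at 1,000 per µL and set 10 µL on a dry coverslip as a bead no wider than about 6 mm. Leave it in a humidified incubator for one to two hours, without letting it dry, then gently top up with 1–2 mL. Switch from serum to 0.01% bovine serum albumin at least a day before imaging. Record away from the edge of the patch, using a small region within each cell.

Your present dose should then give a brief peak and a lower, sustained rise on add-back. Count nuclei and stain a spare coverslip for α-smooth muscle actin, which should be mostly absent. The 300 figure rests on little evidence, so try a range of densities if entry stays missing.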